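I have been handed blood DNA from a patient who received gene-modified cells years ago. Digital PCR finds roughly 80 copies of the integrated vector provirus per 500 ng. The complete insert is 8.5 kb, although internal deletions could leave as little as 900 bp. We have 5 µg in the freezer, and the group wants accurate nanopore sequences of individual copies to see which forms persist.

My instinct is to separate sizes first, since gains of 1.9 and 1.5 per cycle compound to about 10,000-fold over forty cycles. But I guessed those gains, and that calculation badly overstates the bias when PCR is broken into short, purified rounds. Fresh reagents and removal of primer artifacts probably help, though the mechanism is unsettled.

I will set up six reactions of 500 ng with LongAmp Taq, pre-amplify for six cycles, and clean with 1.0× beads. Two cycles with nested primers will add unique molecular identifiers (UMIs) and universal tails, followed by a 0.9× cleanup in buffer favoring long fragments.

The part that matters most is four rounds of ten cycles, extending for ten minutes at 65°C. Between rounds I will clean with 1.0× beads, elute in 30 µl, and move 10 µl into fresh mix. That should give enough library material, with bands reaching 8.5 kb.

After grouping by UMI pair, dropping chimeras and merging duplicates, I will compare lengths with a small limiting-dilution set. I will fractionate only if long copies are missing.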